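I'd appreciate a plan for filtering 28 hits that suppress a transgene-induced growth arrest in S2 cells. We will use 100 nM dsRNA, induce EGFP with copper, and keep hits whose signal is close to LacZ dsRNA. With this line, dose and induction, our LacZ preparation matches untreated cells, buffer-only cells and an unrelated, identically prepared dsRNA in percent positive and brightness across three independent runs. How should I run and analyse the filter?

Normalise to LacZ as you propose. Matching a control becomes misleading when that control lowers the reporter itself, as non-targeting dsRNA can in fly cells. Yours agrees with untreated cells and an independent dsRNA under the very conditions you will use, so there is no meaningful bias to correct.

1. Set your acceptance band before collecting data. Base it on the assay's usual scatter and on how much loss of transgene expression would matter for growth arrest.
2. Prepare the 28 dsRNAs by the method used for LacZ, and confirm their concentration and integrity.
3. Seed cells evenly, with replicate wells for each hit and LacZ wells spread across each plate. Include uninduced cells for setting the EGFP gate.
4. Treat at 100 nM, and follow your established incubation and copper induction.
5. Collect percent positive and per-cell brightness from live single cells, holding the gates constant within each run.
6. For each measure, divide the mean for a hit by the mean for LacZ on the same plate.
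7. Repeat in three independent runs, and summarise each hit's ratios with their spread between runs.

Discard hits that fall clearly below the band, since reduced transgene expression could account for their rescue. Repeat any whose results straddle its edge. Look at both measures when making these calls, because cells can grow dimmer while remaining above the positive gate.

Hits that stay within the band can be described as leaving reporter expression unchanged to within your stated tolerance. Keep your present control, and take those hits on to the growth arrest follow-up.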